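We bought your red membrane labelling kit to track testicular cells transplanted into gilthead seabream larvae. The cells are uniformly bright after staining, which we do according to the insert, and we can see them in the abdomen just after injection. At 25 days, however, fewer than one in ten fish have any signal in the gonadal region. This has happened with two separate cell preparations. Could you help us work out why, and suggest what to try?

Bright cells that are visible after injection suggest that staining and delivery are working. The likeliest problem is that few cells are colonising the gonad, and we would check these causes in order.

1. The larvae may be outside the receptive stage, which ends as somatic cells enclose their own germ cells. Inject three or four ages about five days apart, bracketing your current one, with around 50 survivors per group. Histology of siblings will help locate the window.
2. The preparations may contain few type A spermatogonia, the cells that colonise. Use young males with immature or resting testes, or enrich on Percoll. Aim for over 80% viability after staining and roughly 10,000 cells per larva. If staining lowers viability, halve the dye concentration.
3. Signal may be hidden by pigment or diluted by cell division. Examine dissected gonads beside uninjected controls, as gut autofluorescence can mislead.

To separate these quickly, check a stained aliquot for large, round, viable cells, then dissect ten fish at each of 2, 10 and 25 days. Early disappearance suggests cell death or leakage, while bright cells remaining scattered in the abdomen suggest host stage or cell type. Gonadal cells that progressively dim suggest dilution, so score earlier.

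If the result remains unclear, donor-specific genotyping of dissected gonads provides a check independent of the dye.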